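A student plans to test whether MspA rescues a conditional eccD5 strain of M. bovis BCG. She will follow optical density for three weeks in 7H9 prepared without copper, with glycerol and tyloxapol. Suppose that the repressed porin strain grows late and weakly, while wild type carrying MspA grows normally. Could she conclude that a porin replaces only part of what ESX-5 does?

Her test strain combines two changes, a leakier envelope and a weakened secretion system, while her control has only the first. Easier entry can be harmless until a cell also loses some ability to cope with what enters. A control with one change therefore cannot show that the medium is safe for cells with both.

In this case the porin probably admits trace metals that ESX-5-deficient cells handle badly. Their inhibition would make complete rescue look partial, and she would credit ESX-5 with an extra growth function on false grounds.

She cannot yet draw her conclusion. In the corresponding M. tuberculosis strain, zinc at the 7H9 level inhibits growth even without copper, whereas iron is tolerated. The lag can appear without repression, and wild type with MspA escapes it. For BCG this is a suspicion to be checked. She should compare all strains in a base made without copper, zinc, iron or albumin, then return each metal separately: copper or zinc sulfate hydrate at 1 mg/L, or ferric ammonium citrate at 40 mg/L. Rescue should be judged in the cultures given neither copper nor zinc.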